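Dear student, when does a stronger treatment produce less? Ultraviolet light induces mutations in soil bacteria, yet a heavy dose can reveal almost none where a light one reveals plenty, probably because too few cells survive to be counted.

Likewise, one method for enriching the DNA sequences that distinguish two samples has two strand-pairing steps. Prolonging the first improves enrichment but uses up the strands needed for the second, and may leave no product. In both cases, failure under severe conditions conceals success under milder ones.

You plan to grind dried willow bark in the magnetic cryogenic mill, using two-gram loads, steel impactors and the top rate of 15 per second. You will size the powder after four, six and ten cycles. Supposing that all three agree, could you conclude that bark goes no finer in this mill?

Your rate, like that dose or incubation, sits at one extreme, so your apparent limit may be too coarse. Dried root can stall near 30 µm at 15 per second, despite extra cycles, yet reach half that at 10. Possibly the impactor lacks time to finish its stroke. For bark, this is only a suspicion.

You could claim a plateau at that rate alone. An intermediate rate may grind finer, so compare 8, 10, 12 and 15, each for four 3-minute cycles at your usual load. Confirm the best with fresh loads, and only then vary duration to look for your limit.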